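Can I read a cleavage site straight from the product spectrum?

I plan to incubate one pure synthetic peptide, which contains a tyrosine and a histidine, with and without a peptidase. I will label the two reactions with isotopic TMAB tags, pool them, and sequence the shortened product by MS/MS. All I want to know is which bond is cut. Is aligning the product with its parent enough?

Yes, assign the site by aligning the sequenced product with the parent. Peptides containing Cys, Tyr or His cause trouble when TMAB channel intensities are used to measure cleavage, because those intensities vary without tracking enzyme dose. Your answer comes from where a single known peptide has been shortened, and side-chain changes during labeling do not shorten its backbone. Allow for the tag and any side-chain mass shifts when assigning fragments, and compare with the enzyme-free reaction as usual. Keep your peptide and report the bond at the product's new terminus.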